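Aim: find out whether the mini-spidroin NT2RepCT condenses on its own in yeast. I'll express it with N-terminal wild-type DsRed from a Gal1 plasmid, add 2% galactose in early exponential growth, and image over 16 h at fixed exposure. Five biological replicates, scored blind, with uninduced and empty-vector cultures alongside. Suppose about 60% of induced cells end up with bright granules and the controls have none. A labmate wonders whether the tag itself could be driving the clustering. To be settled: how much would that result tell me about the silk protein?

It would tell me very little about the silk protein on its own. I would know that the DsRed–NT2RepCT fusion forms granules, but my labmate is right that the tag could be responsible.

Wild-type DsRed is an obligate tetramer and is prone to aggregation, especially at the high levels that Gal1 induction produces. The spidroin's C-terminal domain also forms dimers. Joining a tetramer to a dimer lets each complex link to several others, which can build a network even if NT2RepCT alone would stay soluble. The tag therefore pushes towards exactly the result I am scoring, and it could plausibly account for all of the 60%.

My controls cannot separate these explanations. Uninduced and empty-vector cells contain essentially no fluorescent protein, so they would lack bright granules either way. Replication and blind scoring make the percentage reliable without identifying its cause.

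I'll rebuild the fusion with a monomeric tag such as mEGFP and express that tag alone alongside it, comparing cells at similar expression levels. DsRed alone is worth including, although a diffuse signal would not clear it, because the cross-linking needs both partners. The most direct check is immunofluorescence of NT2RepCT carrying only a small epitope tag.

If granules persist with the monomeric and epitope tags while free mEGFP stays diffuse, I can attribute the clustering to the spidroin. If they appear only with DsRed, they depend on the tag.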